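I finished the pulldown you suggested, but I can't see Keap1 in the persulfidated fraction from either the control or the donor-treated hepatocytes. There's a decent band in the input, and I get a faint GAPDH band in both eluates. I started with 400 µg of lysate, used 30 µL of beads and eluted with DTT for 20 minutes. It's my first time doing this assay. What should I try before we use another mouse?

My best bet is that too little Keap1 is reaching the gel, since even abundant GAPDH is faint. You can troubleshoot this with leftover lysate or a liver cell line.

If you kept the beads, boil them in sample buffer and blot that alongside the input, flow-through and eluate. Then work through these possibilities:

1. Recovery is too low. If Keap1 is weak on the beads too, use 1 to 2 mg of lysate with proportionally more beads. Elute with fresh 20 to 50 mM DTT for 30 to 60 minutes, then concentrate and load everything.
2. Keap1 is stuck on the beads. It has many cysteines, and with biotin-maleimide labeling, any ordinary thiol that gets tagged anchors it despite DTT. If boiling releases plenty, titrate the label down or use a dimedone switch assay, which blocks those thiols first.
3. Free biotin is saturating the beads. If streptavidin-HRP shows labeled protein in the flow-through, add another desalting or precipitation step.

For a positive control, treat fresh lysate with 100 µM Na₂S₄ for 15 minutes, desalt and label immediately. Include untreated lysate and an elution without DTT. Persulfides decay quickly, so old unlabeled lysate is only good for this kind of troubleshooting.

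I'd wait to use another mouse until that control gives a clear Keap1 band.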